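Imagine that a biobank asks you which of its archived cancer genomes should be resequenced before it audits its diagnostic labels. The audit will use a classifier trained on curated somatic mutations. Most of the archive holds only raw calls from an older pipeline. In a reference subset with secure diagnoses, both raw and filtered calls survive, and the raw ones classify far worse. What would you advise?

A quick ranking by overall error burden could send usable genomes back for sequencing. You see, a single artefact recurring in one context can do most of the damage, perhaps four-fifths, although that figure has limited support. So take the reference subset and find which trinucleotide classes are overrepresented among failed calls across tumour types. Look for neighbouring repeats. Delete each suspect alone, rerun the unchanged classifier, and ask what fraction of filtering's benefit you regain. Confirm it on held-out cases. If one dominates, try refiltering the archive fully before buying any sequencing.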